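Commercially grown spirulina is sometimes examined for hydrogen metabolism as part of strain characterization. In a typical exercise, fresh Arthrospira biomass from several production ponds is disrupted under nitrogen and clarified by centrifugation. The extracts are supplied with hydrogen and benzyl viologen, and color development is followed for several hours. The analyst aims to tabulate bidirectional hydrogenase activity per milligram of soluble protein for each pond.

Clarified extracts need more than protection from air. Left untreated, they may stop accumulating reduced dye within the first hour, making active biomass appear poor.

Two consecutive operations address this. Gel filtration on an anoxic desalting column separates the protein from small solutes, and a 5 mL column is suitable for 0.5 mL of extract. The recovered protein is then measured, diluted to 0.5 mg/mL, and supplemented with freshly dissolved reduced glutathione at a final 2.5 mM. The column chiefly increases the rate, while the thiol helps it persist beyond two hours. Their combined effect on the maximum can be around twofold, enough to matter when ponds are compared. Cysteine at 2.5 mM or dithiothreitol at 1.25 mM can replace glutathione.

Because color may develop after a lag, the steepest half-hour rate is tabulated alongside those for 0–30 and 120–150 minutes.

Support for this procedure is narrow and does not extend to Tris buffer, pure hydrogen, or activation with NADH or dithionite. For a new organism or condition, assay one extract with neither operation, desalting only, and both.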